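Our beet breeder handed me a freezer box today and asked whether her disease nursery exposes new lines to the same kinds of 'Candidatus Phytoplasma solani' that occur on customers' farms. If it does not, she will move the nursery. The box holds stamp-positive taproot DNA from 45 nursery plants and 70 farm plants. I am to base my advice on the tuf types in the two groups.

Most people would try fTufAy/rTufAy nested PCR with HpaII and compare whatever amplified. That could cost me almost half the plants and suggest a false match, since tuf-d would read as tuf-b. I will put the original extracts of all weak or negative samples through fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1. Most should amplify, although experience is limited, so I will count the remaining gaps in both groups. Every product gets separate HpaII (37°C) and TaiI (65°C) digests beside references made with matching primers. Then I can advise her about moving.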